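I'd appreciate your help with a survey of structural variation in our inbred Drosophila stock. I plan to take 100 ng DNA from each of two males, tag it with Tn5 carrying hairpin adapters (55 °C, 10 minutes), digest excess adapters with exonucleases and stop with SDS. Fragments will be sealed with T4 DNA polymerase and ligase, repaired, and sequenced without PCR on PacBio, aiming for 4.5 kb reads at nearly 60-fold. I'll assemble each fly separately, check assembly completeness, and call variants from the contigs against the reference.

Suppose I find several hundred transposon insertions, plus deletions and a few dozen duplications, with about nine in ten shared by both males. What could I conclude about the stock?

Let's start with whether the library could invent these variants. Tn5 cuts and tags the DNA, and we then add ligase, so an occasional molecule could join unrelated fragments. But hairpin-capped ends offer little to ligate to each other, and without PCR each accident remains a single molecule. At nearly 60-fold, we have one chimeric read against dozens supporting the correct sequence, or about half as many on a male's X. To explain our result, the same false junctions would have to recur often enough to win in the assembly, at hundreds of sites, in two separate libraries. That is very unlikely. The nine-base duplication Tn5 makes sits at fragment ends, so it won't assemble into a false insertion either.

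Next we should ask what 4.5 kb reads can span. Many full-length fly transposons are 5 to 9 kb, so some long insertions, large tandem duplications and heterochromatic repeats will break contigs or collapse. This mainly costs us calls, and good gene completeness won't reveal those losses. It could affect the totals noticeably, but it wouldn't create hundreds of insertions with well-assembled flanks.

Then we have the unshared tenth. Inbred stocks retain some heterozygosity, and a heterozygous variant may appear in one fly's primary contigs but not the other's. A local assembly gap looks similar, so we would check the other male's reads before calling any variant private or new.

We can conclude that the stock really differs from the reference by hundreds of structural variants, mostly transposon insertions, and that the two males are largely alike, as expected after inbreeding. The shared variants are probably fixed or common in the stock, although two males cannot prove fixation. The remainder likely mixes residual polymorphism with missed calls, and the totals are best read as minimum counts, particularly in repeats.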